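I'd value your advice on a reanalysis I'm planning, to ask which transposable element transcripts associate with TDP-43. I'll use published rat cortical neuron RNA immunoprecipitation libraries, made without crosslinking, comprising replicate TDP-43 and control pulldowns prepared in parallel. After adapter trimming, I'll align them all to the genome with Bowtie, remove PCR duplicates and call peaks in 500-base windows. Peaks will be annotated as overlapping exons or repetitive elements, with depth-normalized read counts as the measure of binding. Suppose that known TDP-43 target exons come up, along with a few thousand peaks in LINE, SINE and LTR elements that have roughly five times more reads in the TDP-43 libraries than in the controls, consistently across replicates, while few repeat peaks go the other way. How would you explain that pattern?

My first thought is that repeats collect reads easily. LINEs, SINEs and LTR elements make up roughly 40% of the rat genome, abundant RNAs stick to beads, and amplification and alignment can both create pileups. Could those effects give you thousands of peaks whichever protein was pulled down?

They could certainly give peaks, but to explain your result they would have to favour the TDP-43 libraries about fivefold, replicate after replicate. Your controls were prepared in parallel and go through the same trimming, alignment and peak calling. Copy number, mappability and general stickiness should therefore affect both sides and largely cancel in the comparison. Removing duplicates limits PCR pileups, and normalizing for depth deals with one library simply being larger.

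Then there is the direction of the differences. If repeat windows were merely noisy, I'd expect substantial numbers favouring each side, with poor agreement between replicates. You would have thousands consistently favouring TDP-43 and few favouring the control. The known target exons also show that the immunoprecipitation is recovering the RNAs it should. Taken together, these points make a general repeat artefact an unlikely explanation.

The biology fits as well. TDP-43 recognizes UG-rich RNA and binds extensively within long introns, where many of these elements reside. Because copies of an element share sequence, a suitable binding motif can recur at many loci. A native pulldown recovers RNA held in complexes, so association is the right description, and it includes both independently transcribed elements and those embedded in longer transcripts.

I would explain the pattern as real, selective association of TDP-43 with a broad set of RNAs containing LINE, SINE and LTR sequences, alongside its familiar mRNA targets. The elements under those reproducibly enriched peaks are the ones to report as TDP-43-associated.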